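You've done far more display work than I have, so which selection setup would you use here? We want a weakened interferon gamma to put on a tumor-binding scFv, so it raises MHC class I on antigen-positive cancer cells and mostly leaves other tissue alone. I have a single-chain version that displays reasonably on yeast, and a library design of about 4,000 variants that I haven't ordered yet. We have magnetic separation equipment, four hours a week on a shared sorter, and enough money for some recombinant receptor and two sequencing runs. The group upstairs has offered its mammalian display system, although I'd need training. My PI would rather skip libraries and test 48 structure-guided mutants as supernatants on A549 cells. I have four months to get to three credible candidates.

I'd go with your PI's 48 mutants and hold off ordering the library. Display reports only binding, whereas you also need signaling that recovers upon tethering. Weakening mutations are fairly easy to design, and sorting for reduced binding also enriches misfolded protein.

1. In weeks 1 to 4, build the panel directly as scFv fusions. Concentrate on IFNGR1 contacts, mixing conservative and alanine substitutions, and add a few truncations of the basic C-terminal tail. These weaken cell capture, which the scFv can replace, whereas a weak mutant that still binds cells may gain little from another anchor. Your single chain has two receptor-binding sites, so mutate both in most designs. Include wild-type fusion and scFv alone, and prepare matched antigen-positive and antigen-negative A549 cells.

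2. In weeks 5 to 8, express in HEK293 cells and quantify supernatants through a tag, so poor expression doesn't pass for attenuation. Run eight tenfold dilutions on the two lines mixed together, with one dye-labeled, and stain HLA-ABC at 48 hours. Mixing reveals spillover onto bystanders. Rank by EC50 ratio while requiring strong maximal induction on positive cells.

3. In weeks 9 to 12, combine or soften the best mutations and try two linker lengths. If ratios are small, measure binding to antigen-negative cells by flow through the tag, and build on mutants that bind far less than wild type but still signal at high doses. This guide is uncertain for interferon gamma, so let the EC50 ratio decide. Spend the sequencing money on this round.

4. In weeks 13 to 16, purify about six, check aggregation, and retest against matched irrelevant-scFv fusions. Choose three using a tumor line with natural antigen levels and a primary normal cell type. A reproducible window near 100-fold is a reasonable goal.

Yeast is the fallback if the first round gives only nearly wild-type or dead proteins. In that case, order the library by week 8, sort well-displaying cells into three or four IFNGR1-binding bins, and sequence them together with the input. Your sorter time easily covers 4,000 variants, so you can skip magnetic enrichment. Mammalian display wouldn't repay the training within four months.

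When planning what follows, remember that human interferon gamma is essentially inactive on mouse receptors, so an ordinary xenograft cannot show that normal tissue is spared.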